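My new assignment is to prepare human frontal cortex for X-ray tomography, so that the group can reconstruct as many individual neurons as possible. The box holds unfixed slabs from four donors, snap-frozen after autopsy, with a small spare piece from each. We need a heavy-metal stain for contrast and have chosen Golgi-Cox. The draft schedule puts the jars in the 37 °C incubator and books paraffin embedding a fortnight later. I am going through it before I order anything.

These slabs were never fixed, so once thawed they will digest themselves in that incubator, probably before the stain arrives. Cold should reveal several times as many neurons, with far more spines, although dendrites will look somewhat shorter. I will trim the barely thawed tissue to 3 mm, drop it into chilled solution and keep it dark in ice water for 30 days, renewing the chilled solution on days 1, 8, 15, 22 and 28. The gain is unmeasured in cortex, so I will split a spare piece and compare cold with warm.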